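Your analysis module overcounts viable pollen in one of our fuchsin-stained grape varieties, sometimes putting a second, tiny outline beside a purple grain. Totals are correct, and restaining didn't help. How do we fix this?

My best bet is that the module is counting small fuchsin-stained blobs, probably extruded cytoplasm, which viable grains carry in some grape varieties. They show in the green channel (viable count) but not the red (total count), which would explain your correct totals. I can't see your settings, so start by zooming in on a few tiny outlines with the overlay off.

- If they surround a blob or protruding pore, raise the minimum area for the viable count only, to just below the smallest viable grains of your smallest-grained variety. Leave the total settings as they are, since raising both can drop small, aborted grains.
- If they cut through a single grain, reduce the splitting sensitivity or increase the minimum distance between object centers.
- If they surround real, shriveled grains touching purple neighbors, they may be picking up the neighbor's color. Tighten the viable color threshold and spread the pollen more thinly.

Test the change against hand counts on five to ten images, comparing each variety separately and including one that already works. Check that only the extra outlines disappear. If blobs and viable grains overlap in size, count by hand or try requiring each viable object to match a grain in the total count.

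If separate size controls aren't available, export the object measurements and filter only the viable objects by area, or send support an original image with its overlay.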